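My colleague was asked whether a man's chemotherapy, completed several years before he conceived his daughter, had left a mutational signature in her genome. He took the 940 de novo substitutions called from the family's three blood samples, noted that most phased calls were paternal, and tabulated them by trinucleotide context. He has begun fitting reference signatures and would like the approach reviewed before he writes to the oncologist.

Fitting signatures to every passing call is where most analysts would begin, but the software will assign exposures even to inherited polymorphisms. Those could make up most of this list. When a blood clone in the father has deleted a segment that his daughter inherited, his variants there almost disappear from his reads and are credited to her as mutations. They also phase to him, so the paternal bias settles nothing.

The review therefore asks for a chromosome map of the 940 calls before any fitting. Should one interval hold most of them, examine both parents there for a shortage of heterozygous genotypes relative to other samples, reduced coverage and a few reads bearing the daughter's alleles. Many matches to population databases would support inheritance, unless the pipeline has already removed them.

Exclude any interval with parental loss and compare the remaining count with the expectation for the parents' ages. An ordinary count leaves no excess to attribute to treatment. If a dispersed excess persists and is significantly more paternal than the usual 77% or so, signature fitting becomes informative.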